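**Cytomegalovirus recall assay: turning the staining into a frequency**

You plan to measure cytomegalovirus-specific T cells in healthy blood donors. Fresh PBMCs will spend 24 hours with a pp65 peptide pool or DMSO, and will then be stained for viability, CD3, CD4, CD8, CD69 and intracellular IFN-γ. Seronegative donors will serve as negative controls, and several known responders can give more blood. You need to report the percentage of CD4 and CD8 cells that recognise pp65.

**Possible fault.** A quick peptide-minus-DMSO figure could credit pp65 specificity to cells that never recognised it. In day-long PBMC cultures, peptide recognition by conventional T cells can draw MAIT, γδ T and NK cells into making IFN-γ, through a process that requires IFN-γ receptor signalling. These bystanders can outnumber the true responders. Whether pp65 sets this off is unknown, so test your protocol before running the donors.

**Why the controls would miss it.** A response triggered by peptide is absent from the DMSO well and survives subtraction. Activated MAIT cells pass a CD69 gate. Unexposed donors can stay quiet, which makes the signal look like memory. CD3 gating disposes of NK cells but retains bystander T cells.

**Procedure.**

1. Take PBMCs from a few known responders, and add Vα7.2, CD161 and TCRγδ antibodies to the panel.
2. Seed 10^6 cells per well in a 96-well U-bottom plate. Give them your usual pp65 dose or matched DMSO, kept below 1% v/v.
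3. Incubate for your usual 24 hours, with 5 μg/ml brefeldin A and 2 μM monensin present for the final four, and then stain.
4. Gate live CD3+ lymphocytes into CD4 and CD8 cells as normal. For each subset, subtract the IFN-γ+ percentage in DMSO from that in peptide.
5. Return to the CD3+ gate in the same files. Remove TCRγδ+ cells, and then MAIT cells, which are both Vα7.2+ and CD161-high.
6. Draw the CD4 and CD8 gates on what remains and repeat the subtraction, gating the DMSO well identically.
7. Compare the two results for each donor and subset.

**Action.** If the results agree, carry on with your existing protocol. If they differ enough to matter, keep the exclusions for every donor, or cut the stimulation to eight hours with the inhibitors added at hour four.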